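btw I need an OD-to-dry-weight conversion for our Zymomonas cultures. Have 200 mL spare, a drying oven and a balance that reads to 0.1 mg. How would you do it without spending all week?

Dry three 50 mL portions overnight. First dry, cool and weigh three labelled foil pans, and read the culture's OD600, diluted to about 0.1 to 0.3.

Spin each portion at 5,000 g for 10 minutes, wash twice with cold water, and rinse the pellets into the pans. Dry at 105 °C, cool in a desiccator or sealed jar of silica gel, and weigh. Another two hours' drying will confirm constant weight.

Divide net milligrams by 50 and by the original OD to get g/L per OD unit, probably around 0.2 to 0.4. Aim for at least 15 mg per pan, so below OD 1, use two 95 mL portions instead. If the pellets are loose, collect on preweighed 0.2 µm filters, with a medium-only blank.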